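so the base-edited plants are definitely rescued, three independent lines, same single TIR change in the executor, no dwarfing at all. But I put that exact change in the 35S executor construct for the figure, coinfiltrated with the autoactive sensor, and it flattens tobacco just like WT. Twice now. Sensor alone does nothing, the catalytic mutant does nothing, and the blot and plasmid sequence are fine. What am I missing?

Probably nothing is wrong with either result. Your change most likely weakens the executor enough to stop autoimmunity at native levels, while the overexpressed pair kills anyway, perhaps because excess protein or the intact complex compensates. The catalytic mutant shows that death needs TIR activity, but complete collapse can't tell you whether your allele has full activity or a fraction of it.

I'd work through it in this order:

1. Test the TIR fragment without the sensor, since it can expose defects the pair hides. You need a wild-type fragment that reliably kills (for RPS4, residues 1 to 250 with C-terminal GFP). Put wild type, your edit and GFP on the same leaf, ideally with a neutral variant to check that the fragment tolerates harmless changes. Blot before collapse and score at about three days. Reproducibly reduced death with normal accumulation indicates a TIR signaling defect.

2. Lower the full-length dose while you clone. Hold the sensor constant and run wild-type and edited executor side by side at OD600 0.3, 0.1, 0.03 and 0.01, balancing with empty vector and dropping any P19. Score at least eight leaves twice daily from about 20 h, then measure ion leakage at the lowest dose where wild type reliably kills. Blot before collapse. Later or weaker death at similar protein levels is your answer.

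3. Weaken the promoter if they still match. Dilution largely reduces how many cells are transformed, so each can still overexpress. Use the native promoter or an inducible one. Include executor alone too, because if it kills without the sensor, you're bypassing the activation step your edit might affect.

4. Check what the edit does in the plants. It could lower protein stability or disrupt splicing, which a cDNA construct would bypass. Run RT-PCR across the region, blot if you can, and check the full editing window for bystander changes if you haven't already.

5. Consider a host difference if all that is clean. Tobacco death runs mainly through NRG1, while dwarfing often depends more on PAD4 and ADR1, so the two can have different requirements. Compare the alleles in your own species, ideally as native-promoter transgenes in an executor knockout carrying the autoactive sensor.

Three independent lines make an off-target explanation very unlikely, so I'd lead the figure with the rescue and PR1 expression, then show the fragment and titration with the catalytic control. Describe the allele as suppressing autoimmunity while retaining cell death activity in the overexpressed pair, and as impaired in TIR signaling if the fragment fails.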